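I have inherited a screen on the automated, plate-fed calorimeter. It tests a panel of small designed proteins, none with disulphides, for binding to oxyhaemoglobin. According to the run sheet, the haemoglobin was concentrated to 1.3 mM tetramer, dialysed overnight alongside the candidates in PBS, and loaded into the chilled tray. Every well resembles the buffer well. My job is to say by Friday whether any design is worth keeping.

The tempting move is to requeue the plate at another temperature, in case the binding enthalpies are near zero. But that reuses the same material, and its history worries me. A night at millimolar concentration without reductant can leave oxyhaemoglobin unable to bind, chilled or not. Superoxide and peroxide from autoxidation are the likely culprits. A normal visible spectrum would not reassure me, since it reports on haem rather than surface side chains.

I will mark the screen inconclusive and start from fresh proteins, because spiking the existing wells may repair nothing. They will dialyse at 4 °C in PBS with newly added 1 mM β-mercaptoethanol, which is 70 μL per litre. That dialysate will serve for dilutions and a full haemoglobin blank.

I am borrowing a precaution from a single receptor system, so a known binder goes first in the queue, against both haemoglobin stocks. Binding to the protected stock alone would implicate handling. Designs that still show nothing then get a second temperature and a pull-down before I reject them.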